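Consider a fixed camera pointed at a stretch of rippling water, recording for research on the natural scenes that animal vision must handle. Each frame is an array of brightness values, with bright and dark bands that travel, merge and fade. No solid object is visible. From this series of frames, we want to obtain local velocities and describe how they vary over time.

Most people would first match a small patch, reasoning that it deforms least. Kanade-Lucas-Tomasi tracking seeks the displacement d minimizing E(d) = Σ[I(x+d, t+1) − I(x, t)]², summed over a window.

Suppose ripples locally repeat with spacing L. Then E has minima near both the true d and d ± L. Deformation lifts the true minimum above zero, so a wrong one can win. The resulting jumps, possible even with the default 31-pixel window, exaggerate variance and kurtosis.

Three choices follow. Many irregular ripples are unlikely to repeat together, so widen the window to about 129 × 129 for 512 × 512, 60 Hz footage. Coarse pyramid levels make remote minima reachable, so use one level. Deforming patterns seldom track back exactly, so permit about 8 pixels of forward-backward error, as 0.25 can reject most tracks.

This mechanism is plausible but unproven, and the numbers are informal starting values. Check overlays and velocity spikes at several widths. What you obtain is image motion averaged over the window.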